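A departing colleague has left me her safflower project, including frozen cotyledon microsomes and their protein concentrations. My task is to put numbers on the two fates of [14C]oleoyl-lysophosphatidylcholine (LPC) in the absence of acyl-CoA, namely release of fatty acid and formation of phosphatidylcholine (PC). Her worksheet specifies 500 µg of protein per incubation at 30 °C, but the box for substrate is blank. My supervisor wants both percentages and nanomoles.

Microsomes already contain LPC, around 14 nmol/mg protein in safflower, and adding far more can change the leading product from PC to free fatty acid. A routine saturating dose could therefore give me percentages that mainly reflect my own pipetting.

That blank should probably read 7 nmol or slightly less. I will settle it by running an extract on TLC and assaying the LPC band by gas chromatography, as methyl esters with an internal standard. Because the high-dose shift is only sketchily established, I will include half, double and five times the matched dose.

Which bands belong to transacylation? PC does, and probably diacylglycerol, into which these membranes can quickly convert it. Their summed radioactivity is T, and that of fatty acid is H, so the percentage I want is 100T/(T + H).

For nanomoles, I scale the stock specific activity by added LPC over total LPC to get S. An equal addition halves it. Provided the pools behave alike, PC production is about T/(2S). I will describe all this as partitioning in vitro.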